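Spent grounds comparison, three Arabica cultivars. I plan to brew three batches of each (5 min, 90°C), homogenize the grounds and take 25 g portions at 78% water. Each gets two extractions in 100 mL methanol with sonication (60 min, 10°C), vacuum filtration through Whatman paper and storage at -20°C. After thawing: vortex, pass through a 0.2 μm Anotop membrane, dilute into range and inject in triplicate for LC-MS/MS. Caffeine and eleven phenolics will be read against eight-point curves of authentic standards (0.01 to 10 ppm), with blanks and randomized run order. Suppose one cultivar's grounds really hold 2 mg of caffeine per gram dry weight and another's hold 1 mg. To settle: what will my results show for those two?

Methanol extraction is usually applied to dry, finely divided plant material, and relies on the solvent getting in without being much diluted. Your portions hold 5.5 g of solids and 19.5 g of water, so the first extraction is really in about 84% methanol. That is a good caffeine solvent, and brewed grounds are already porous and swollen. If each pass recovers roughly 80 to 90%, including losses to retained liquid, two recover 96% or more. Erasing your difference would require one cultivar's recovery to be half the other's, which is implausible for such similar materials.

The filtration step assumes that the analytes ignore the membrane. Anotop is aluminium oxide, which can bind catechols such as caffeic and chlorogenic acids, so compare filtered with centrifuged extract before trusting those phenolic values. Caffeine is neutral and lacks that chelating group, so it should pass through in aqueous methanol.

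Solvent standards also assume little ion suppression from the sample. Your portions contain 11 and 5.5 mg of caffeine in about 220 mL, or roughly 50 and 25 ppm. A twentyfold dilution brings these to about 2.5 and 1.25 ppm and thins the matrix, leaving suppression likely small and similar between cultivars.

You should therefore see close to 2 and 1 mg/g dry weight, perhaps slightly under, with the twofold difference preserved. Calculate from the actual pooled extract volume and the 5.5 g dry mass.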